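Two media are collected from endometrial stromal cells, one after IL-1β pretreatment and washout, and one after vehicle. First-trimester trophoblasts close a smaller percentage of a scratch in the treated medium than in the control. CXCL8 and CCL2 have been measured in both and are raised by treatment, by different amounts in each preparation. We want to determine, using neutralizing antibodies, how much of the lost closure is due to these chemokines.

Let closure be M(x), where x is the free concentration of a chemokine. Control medium supplies c, and treated medium supplies a larger amount, t. Suppose that M is bell-shaped, so that M(c) exceeds both M(0) and M(t).

An antibody neutralizing a fraction f gives closure M((1 − f)t). At saturation this becomes M(0), which may be as low as M(t). Thus complete blockade can show no benefit even when the chemokine causes the whole defect.

Restoring the control signal requires (1 − f)t = c, so f = 1 − c/t. Compute this for each factor in each preparation. It is an untested ranking guide, because we do not know which antibody dose yields that fraction in the well.

The dose must therefore be found in the scratch assay. The peak may be narrow, so use steps no greater than twofold, such as 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL, shifted for potency and load. Since two chemokines contribute, test the antibodies individually and jointly, allowing that the pair may need less of each.

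In control medium, antibody pushes x below c, revealing the cost of losing baseline signal. Hence every dose goes into both media. Include isotypes matched for total IgG in each, plus a serum positive control.

Now call treated closure with antibody A, treated closure with isotype T, and control closure with isotype C. The deficit is C − T and the recovery is A − T, giving:

Rescue = (A − T)/(C − T).

Using an antibody-slowed control for C would shrink the denominator and inflate rescue. Choose the lowest dose approaching 1 that leaves controls unslowed. Because t varies, confirm that dose and adjacent ones on independent preparations, retitrating when levels differ. Other readouts have other curves and need separate titrations.

The model predicts that excess antibody erases rescue and slows controls while isotype does nothing. If only the slowing appears, search lower and intermediate doses. The bell shape remains an inference from little evidence, so test it by adding graded recombinant chemokines to control medium.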